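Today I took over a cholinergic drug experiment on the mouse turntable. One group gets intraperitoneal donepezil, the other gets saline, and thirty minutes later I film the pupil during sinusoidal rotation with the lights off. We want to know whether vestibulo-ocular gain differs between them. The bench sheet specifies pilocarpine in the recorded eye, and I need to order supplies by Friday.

Could the injection stop the drops working? That happens with a systemic muscarinic antagonist such as scopolamine, which blocks pilocarpine's receptors. In that case I would add brimonidine/timolol for every group to weaken the dilator as well. But donepezil is a cholinesterase inhibitor, so it prolongs acetylcholine's action and leaves the sphincter able to contract. Neither group receives a muscarinic blocker. I will order pilocarpine alone, apply it identically to all the mice, and do my usual calibration for pupil diameter before measuring gain.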